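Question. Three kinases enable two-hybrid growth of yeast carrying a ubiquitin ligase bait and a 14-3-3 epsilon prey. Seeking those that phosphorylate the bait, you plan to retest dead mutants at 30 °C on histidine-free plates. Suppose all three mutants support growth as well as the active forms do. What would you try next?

Model answer. Only one mechanism has been removed, and only an endpoint observed. A parallel mechanism could maintain that endpoint and disguise the loss. Similarly, arteries carrying a light-gated channel contract in bright light despite blockade of their own calcium channels, probably because the added channel admits calcium.

Here the prey binds many kinases, so the mutants probably tether it to the bait. Abandoning them could lose enzymes that also phosphorylate it.

I would retain all three as undetermined. In mammalian cells, I would compare active kinase, equally expressed dead kinase and empty vector, measuring phosphoprotein stain per immunoprecipitated bait and prey-bound bait per input. A kinase advances if its active form consistently raises both above both controls.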